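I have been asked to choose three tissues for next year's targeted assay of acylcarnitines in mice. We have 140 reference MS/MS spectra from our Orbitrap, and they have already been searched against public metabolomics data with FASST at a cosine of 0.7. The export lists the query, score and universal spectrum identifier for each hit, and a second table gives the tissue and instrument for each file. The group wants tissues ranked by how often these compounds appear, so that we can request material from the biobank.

A ranking made straight from this export could favor tissues that are merely rich in molecules sharing a few fragments with ours. FASST compares simplified spectra, which probably hides peaks that would contradict a match. Our spectra are dominated by shared fragments, so most hits, perhaps nine in ten, could fail against the originals. That size is poorly established across compound classes, so I need to measure it here. Looking at a few mirror plots would leave the rest of the table uncorrected.

First I will retrieve the original spectrum for every hit through its identifier, setting aside any I cannot get.

Then comes the step that matters most, which is rescoring every pair on unfiltered peak lists. I will pair peaks one-to-one within 0.02 Da and calculate cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²), with query intensities a and hit intensities b scaled the same way. Only paired peaks enter the numerator, but all peaks enter the denominator, so unexplained signal lowers the score.

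I will keep hits above 0.7 with at least three matched ions, adjusting those cutoffs after viewing borderline mirror plots. Sparse spectra with only two ions get manual review. I will also record the surviving fraction for each query, since uneven losses would defeat a single correction factor.

Next I will search our library against established libraries at the same thresholds, ignoring putative entries, and label matches as the same compound, an equivalent ion, an isomer or a different structure. The fraction of retained hits whose query matches either of the last two is a lower bound on ambiguity. It is not a false discovery rate.

Only then will I join the metadata, count distinct samples, compare rankings before and after rescoring, and check whether they follow instrument type. A tissue without matches may still contain the compounds, and the identifications behind our choice remain putative until confirmed against standards under identical conditions.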